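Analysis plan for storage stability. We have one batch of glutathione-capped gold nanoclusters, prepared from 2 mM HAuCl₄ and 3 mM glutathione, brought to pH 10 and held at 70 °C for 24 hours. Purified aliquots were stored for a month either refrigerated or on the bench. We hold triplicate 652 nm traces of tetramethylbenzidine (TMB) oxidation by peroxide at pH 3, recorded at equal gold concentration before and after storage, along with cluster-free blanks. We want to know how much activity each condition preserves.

We will use the standard comparison of initial rates. Clusters of this kind forfeit most of their attainable activity when they are grown at the mixture's natural pH of about 2, which would justify remaking them before further work. This batch was at pH 10 before heating and was read in acid, so that concern does not apply.

For each trace, we will fit the early linear region and subtract the blank slope. Retained activity is the corrected slope after storage divided by that before storage. We will report its mean and spread for each condition.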